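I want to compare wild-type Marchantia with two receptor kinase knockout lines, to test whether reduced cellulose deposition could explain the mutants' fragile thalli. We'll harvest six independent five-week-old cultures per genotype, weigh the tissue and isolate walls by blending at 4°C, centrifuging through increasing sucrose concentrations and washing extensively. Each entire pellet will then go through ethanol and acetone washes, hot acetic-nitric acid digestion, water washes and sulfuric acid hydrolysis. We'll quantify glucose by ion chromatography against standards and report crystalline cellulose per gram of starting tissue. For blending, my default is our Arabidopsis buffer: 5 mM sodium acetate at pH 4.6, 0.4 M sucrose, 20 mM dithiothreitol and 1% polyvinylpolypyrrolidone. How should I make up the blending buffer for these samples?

The result is glucose released from the acid-resistant residue, divided by the mass of starting tissue. The buffer can distort it by adding glucose, destroying cellulose or interfering with its recovery.

Sucrose is the obvious source of extra glucose. At 0.4 M it supplies 137 mg/mL, and the denser solutions supply more, whereas a gram of fresh thallus might contain around 10 mg of cellulose. However, even if a pellet trapped 500 mg, five tenfold washes would leave about 5 µg. Hot acetic-nitric acid and the subsequent water washes then remove remaining sugar, along with starch and most matrix polysaccharides. Carryover should be negligible.

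Polyvinylpolypyrrolidone behaves differently because it is insoluble. Ten millilitres of buffer contains 100 mg, which could outweigh the walls from a gram of tissue, and some is expected to pellet with them. This would matter if cellulose were measured by weighing the residue, expressed per mass of isolated wall or assayed in a weighed portion of pellet. Here, the entire pellet is processed and the tissue is weighed before any buffer is added. The polymer yields no glucose, and chromatography distinguishes glucose from other breakdown products, so it enters neither side of the ratio. Its bulk holds some liquid, but only a fraction of a millilitre at this scale, which repeated washes exchange.

Cellulose loss during blending is the remaining possibility. Acetate at pH 4.6 and 4°C is far too mild to hydrolyse crystalline cellulose, and endogenous enzymes would act far too slowly in the cold. Tissue contents may shift the pH of a 5 mM buffer, but cellulose remains stable and insoluble across any plausible shift. Dithiothreitol does not attack it either. These properties hold in Marchantia as in Arabidopsis, and in fragile mutants as in the wild type.

The default buffer can therefore be used unchanged for all three genotypes. Per litre, it should contain 5 mmol of sodium acetate buffer at pH 4.6, 137 g of sucrose, 3.1 g of freshly added dithiothreitol and 10 g of suspended polyvinylpolypyrrolidone.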